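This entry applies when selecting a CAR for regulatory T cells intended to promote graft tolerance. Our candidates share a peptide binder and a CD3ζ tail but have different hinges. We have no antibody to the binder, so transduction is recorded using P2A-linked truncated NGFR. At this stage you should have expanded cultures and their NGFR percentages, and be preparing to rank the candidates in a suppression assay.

1. Before matching NGFR percentages, blot equal amounts of reduced lysate for cytoplasmic CD3ζ. Any one construct may express NGFR with almost no CAR.
2. Include untransduced cells to distinguish the heavier CAR band from endogenous CD3ζ near 16 kDa.
3. Divide unsaturated CAR signal by loading-control signal and NGFR-positive fraction to approximate expression per transduced cell.
4. Match on NGFR only if expression is comparable, because missing receptor mimics a poor hinge.
5. If a band is faint or absent, sequence the plasmid and retest without NGFR, since the design itself may work.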